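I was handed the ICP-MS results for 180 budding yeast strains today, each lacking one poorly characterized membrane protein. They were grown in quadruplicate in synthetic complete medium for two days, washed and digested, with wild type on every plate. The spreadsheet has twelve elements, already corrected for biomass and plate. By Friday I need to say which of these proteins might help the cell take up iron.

Most people would sort by iron, then look for extra cobalt, manganese or zinc. But well-fed uptake mutants can keep all those normal, copper too, while molybdenum rises. That pattern rests on one synthetic-medium screen, so I'll check it with fet3Δ. Iron or copper can fall in other labs' conditions, so I'll keep high Mo, low Fe or low Cu, starting 3.5 robust standard deviations from the wild-type median. I'll read high Mo first as possible iron deficiency, perhaps from poor copper supply. Faulty mitochondria are my main alternative, so I need glycerol plates alongside iron and copper rescue tests.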